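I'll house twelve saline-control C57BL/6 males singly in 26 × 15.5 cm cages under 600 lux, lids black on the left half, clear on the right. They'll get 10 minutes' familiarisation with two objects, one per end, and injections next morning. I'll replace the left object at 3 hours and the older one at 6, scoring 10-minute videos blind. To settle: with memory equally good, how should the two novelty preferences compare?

Expect a higher novelty preference at 3 hours than at 6, even with equally good memory. The novel object is on the shaded side in the first test and on the bright side in the second.

The older object remaining at 6 hours is the right-hand one, so novelty switches from left to right for every mouse. Would a side preference be large enough to matter? If the ends were alike, individual habits would mostly average out over twelve animals. Here, though, one end is under a black lid and the other gets about 600 lux, which is bright enough for mice to avoid. The cage is small and some light will spill across, but it is still effectively a light/dark box. Most mice should spend more time on the left and have more opportunity to investigate whatever is there.

At 3 hours, shade and novelty pull in the same direction. At 6 hours, they oppose each other. As a rough illustration, if memory alone gave 65% of exploration to the novel object and shade shifted exploration by 15 points, I would see about 80% and then 50%. The actual size is unknown, but the pattern would look like good early memory followed by forgetting. Blind scoring cannot remove it, because the mice really would behave that way. Familiarisation is unlikely to abolish light avoidance either.

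Before running this, I should fit uniform lids and use dim, even lighting, roughly 20 to 40 lux, checked at both ends. I should also replace the left object first in six mice and the right first in the other six, balance object identities, and score left versus right exploration during familiarisation as a baseline. With the present layout, a drop between the tests could not be read as memory loss.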